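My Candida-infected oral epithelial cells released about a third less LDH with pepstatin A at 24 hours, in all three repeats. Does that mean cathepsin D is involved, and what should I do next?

Not by itself. Pepstatin A also inhibits Candida's secreted aspartyl proteases, the Saps, and these are my first suspect because it enters mammalian cells poorly. Host cathepsin D comes second, and assay interference is less likely but easy to exclude. I'd work in this order.

1. Check the readout. Add pepstatin or vehicle to supernatant from untreated infected cells just before the LDH assay. The readings should match. Make sure your original comparison used matched solvent, and confirm protection by counting PI-positive epithelial nuclei.

2. Look at the fungus. Measure adhesion at one hour, and hyphal length and invasion at three to four hours, with and without drug. Stain external hyphae before permeabilising to distinguish invaded portions. Reduced adhesion or invasion would favour a fungal target. Avoid relying on colony counts, because hyphae clump.

3. Remove host cathepsin D, which is the most decisive test. Use two separate CTSD siRNAs at 10 to 20 nM and a non-targeting control. Allow about 72 hours and confirm loss by blot, as the protein is long-lived. Then infect with and without pepstatin, giving each condition its own full-lysis control. If knockdown protects and pepstatin adds nothing, cathepsin D is implicated. If pepstatin protects just as well without cathepsin D, the target is probably fungal. Use CRISPR if knockdown is poor.

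4. Follow whichever side wins. For Saps, compare sap1 to sap3 and sap4 to sap6 triple mutants with their matched parent, looking for loss of the pepstatin effect, though redundancy can hide a role. For cathepsin D, look for galectin-3 puncta and release of the enzyme into the cytosol before LDH rises.

Much of the remaining damage is probably due to candidalysin, so an ece1 deletion strain makes a useful low-damage control. If you only have time for one experiment, do the knockdown with and without pepstatin.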